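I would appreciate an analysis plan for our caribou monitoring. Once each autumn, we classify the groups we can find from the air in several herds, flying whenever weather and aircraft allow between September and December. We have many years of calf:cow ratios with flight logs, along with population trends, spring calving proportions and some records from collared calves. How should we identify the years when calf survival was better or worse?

Your September to December window is what stands out. Observed ratios can increase across those months even as calves die, possibly because cows with calves enter visible groups later than other cows. Ranking raw ratios could therefore reward the years when you flew late.

1. Plot survey date against year. If flights have moved steadily later or earlier, your records may be unable to separate timing from a real trend.

2. Fit ratio = intercept + b × day of year + c × year, giving each herd a random intercept. Analyse growing and declining periods separately, because the seasonal rise may be much stronger during growth.

3. Pick a reference day well inside your sampled window. For each survey, calculate adjusted ratio = observed ratio − b × (survey day − reference day).

4. Redo every comparison with the lower and upper confidence limits of b, and include each survey's sampling error. Do this even for a nonsignificant slope, which can still matter over a long gap. Wherever timing and sampling error could account for a difference, state that a survival change is not established. This step decides what you can claim.

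5. If b cannot be estimated, explore monthly rises of roughly 5 to 15 calves per 100 cows during growth, and anything from a slight fall to a rise of about 4 during decline. These are only scenarios, as the evidence is observational and regional. Do not use them outside autumn.

6. Convert to survival by dividing adjusted calves per cow by the spring calving proportion. Cow mortality must be negligible, and overlooking barren cows in spring will push the estimate down.

7. Compare with collar survival to the same day. Later-born calves tend to fare worse, so fit a Cox model with collaring date, predict survival for each birth date, and weight by the herd's birth-date distribution. Some disagreement will probably remain, often with collars giving the higher figure.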